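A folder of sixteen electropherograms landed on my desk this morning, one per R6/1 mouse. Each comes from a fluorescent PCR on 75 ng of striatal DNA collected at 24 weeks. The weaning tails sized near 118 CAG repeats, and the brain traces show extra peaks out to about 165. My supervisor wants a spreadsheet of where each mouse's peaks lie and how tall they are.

Ten thousand genomes sounds ample, yet expanded peaks can wander and change height between PCRs, perhaps because most long templates never get copied. The evidence is narrow, but these files give me no way to check, and other mice cannot vouch for this mouse's peaks.

So I will thaw all sixteen samples and run five fresh reactions apiece, each with its own injection. After normalizing areas and matching peaks, I will enter mean position, mean height, both standard deviations and the number of reactions showing each peak. Wherever little recurs, I will give the averaged distribution and expanded fraction.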